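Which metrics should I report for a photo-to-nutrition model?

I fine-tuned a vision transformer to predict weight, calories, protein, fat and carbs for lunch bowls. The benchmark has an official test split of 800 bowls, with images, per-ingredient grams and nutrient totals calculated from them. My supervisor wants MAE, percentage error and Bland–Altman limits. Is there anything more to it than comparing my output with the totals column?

Those metrics are fine, but check that column before using it. Official labels inherit every mistake in the ingredient entries, and a handful can dominate your results.

Imagine two bowls listed 7 kg too heavy. Your model predicts normal lunches and takes two enormous negative residuals. MAE increases by about 2 × 7000/800, or 18 g. A residual SD of 45 g becomes sqrt(45² + 2 × 7000²/800), around 350 g. Your limits are now nearly eight times wider because of 0.25% of the data.

Do the first three steps without looking at your output.

1. **Summarize the labels.** Get quartiles, SD, minimum and maximum for all five targets in every split, including training. You are hunting for lunches that could not exist. A long right tail is normal.
2. **Go down to ingredients.** Compare each amount with typical portions of that food, and see whether the parts match the stated totals. A bowl can have a reasonable total weight while a bad dressing entry still inflates its calories.
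3. **Look at the flagged images.** Fix a weight only when independent evidence supports it, such as an unmistakable misplaced decimal, then regenerate mass and all nutrients. Leave truly big bowls alone. Drop unfixable records from the corrected labels, and keep a change log.
4. **Score the same output twice.** Let d be predicted minus reference. MAE is mean(|d|), percentage error is 100 × MAE / mean(reference), and the limits are mean(d) ± 1.96 × SD(d). Each label set needs its own denominator.
5. **Show both results.** Say how many bowls you fixed or dropped. Readers need official scores to compare papers and corrected scores to judge accuracy.

Afterwards, look for lone points driving the limits on your plots. Investigate them, but never delete a bowl merely for being mispredicted. Expect uneven gains, since protein will hardly move if the faulty ingredients contain little. If your split passes the audit, one evaluation is enough.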